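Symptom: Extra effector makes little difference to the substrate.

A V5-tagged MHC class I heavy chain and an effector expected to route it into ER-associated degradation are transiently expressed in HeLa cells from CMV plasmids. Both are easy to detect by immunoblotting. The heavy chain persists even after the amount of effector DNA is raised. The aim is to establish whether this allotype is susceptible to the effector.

Loss of heavy chain depends on cellular machinery whose capacity does not grow when you add effector. CMV-driven substrate can probably exceed that capacity, making a susceptible allotype appear stable.

Transfer the heavy chain to a weaker promoter, such as SFFV U3. With effector and total DNA unchanged, reduce its dose until the proportion surviving levels off while the band remains quantifiable. Optimise the effector last. The supporting evidence is only qualitative, so let your titration decide: greater proportional loss at lower expression means the original level concealed degradation.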